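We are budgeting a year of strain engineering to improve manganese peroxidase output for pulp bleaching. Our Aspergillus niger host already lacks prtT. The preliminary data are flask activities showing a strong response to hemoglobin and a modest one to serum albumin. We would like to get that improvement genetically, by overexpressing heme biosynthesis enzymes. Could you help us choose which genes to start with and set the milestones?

Make your first milestone a test of whether heme is limiting. Your albumin control cannot establish that, because albumin gives only a small share of a benefit that soy or milk can deliver in full without heme, even in a ΔprtT host.

1. Set up 5 g/L soy protein and 7.5 g/L skim milk, each from a 50 g/L stock autoclaved for 15 minutes.
2. Alongside them, grow cultures with no supplement, filtered hemoglobin at equivalent protein doses, fresh hemin, and fresh hemin plus soy. Use 5 g/L casamino acids throughout.
3. Assay on days one through four and subtract medium blanks.
4. For each day, compute (supplemented − unsupplemented)/(hemoglobin − unsupplemented).

If soy or milk reaches about one, native heme synthesis already supports your target titre. Keep the protein and spend the year on proteolysis and secretion. Disrupting the putative secretion regulator vsm1 is one option, though you should expect a modest gain.

Fund the heme constructs only if hemin helps. It may have no effect, but findings are inconsistent across laboratories, so verify this in your host.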